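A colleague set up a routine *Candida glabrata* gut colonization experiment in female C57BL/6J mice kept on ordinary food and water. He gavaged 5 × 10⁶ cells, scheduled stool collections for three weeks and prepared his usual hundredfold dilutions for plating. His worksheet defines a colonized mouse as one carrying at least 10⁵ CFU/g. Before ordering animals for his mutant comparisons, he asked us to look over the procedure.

The telling detail is the 10⁵ threshold in mice receiving no antibiotics. Untreated carriers have nearer 10³ CFU/g in the cecum, which his cutoff would reject and his dilutions would usually miss. His dose can also be mostly gone by day 14.

A single 10⁸-cell gavage can give three-week carriage, but raising the dose guarantees nothing. The evidence comes from one facility, and mice elsewhere can clear about that many cells in 2–6 days. The cause of the disagreement is untested.

Before placing the full order, he should pilot wild type at 10⁸ across several cages, retaining chow and plain water and adding separate saline controls. He should plate weighed stool throughout, and cecum on day 21, undiluted on chromogenic Candida agar. Spreading 0.1 mL from 50 mg in 1 mL detects 200 CFU/g.

He can proceed if controls remain negative and most recipients plateau and finish positive, recording that fraction alongside log CFU/g. Otherwise, he should check viability and sensitivity and be ready to accept clearance. Adding antibiotics could obscure his mutants' defects.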